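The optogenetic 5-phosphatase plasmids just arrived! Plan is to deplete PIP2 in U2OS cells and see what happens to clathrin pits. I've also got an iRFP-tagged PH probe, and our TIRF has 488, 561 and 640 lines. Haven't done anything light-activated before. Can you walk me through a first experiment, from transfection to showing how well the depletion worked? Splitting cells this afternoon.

I'd use the first session to show that the PH probe leaves the membrane, then add clathrin. Assuming you have mCherry-CRY2-5-ptase(OCRL) and CIBN-CAAX, use 488 to activate, 561 to see recruitment and 640 to follow PIP2. Check the tags, and that your probe is PH-PLCδ1.

Today, seed about 150,000 cells per 35 mm glass-bottom dish (#1.5). Tomorrow, at 60 to 70% confluence, transfect with about 1 µg total DNA, starting with 0.4 µg each of phosphatase and anchor and 0.2 µg of probe, since excess probe shields PIP2. Include a control with catalytically dead phosphatase, or without the anchor if you don't have that. Keep dishes loosely covered in foil and image 18 to 24 hours later at 37°C.

Work under red light and find cells with 561 or 640 only, because even white transmitted light can activate CRY2. Choose flat cells with moderate expression. Image both channels every two to five seconds, recording a one-minute baseline, then add a 100 to 200 ms pulse of low-power 488 each frame for three minutes. Expect recruitment within seconds and probe loss within about a minute. Stop the blue light and follow recovery every 20 seconds for 15 minutes. Move well away for each new cell.

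To quantify, subtract background, normalize each footprint's iRFP intensity to its baseline, and report the fractional drop and half-time. Aim for ten cells per condition, eventually on three separate days. The signal won't reach zero because TIRF also sees some cytosolic probe. A run without 488 measures bleaching. If recruitment is weak, increase the anchor or light; if recruitment is good but the probe stays, choose cells with less probe and more phosphatase.

For pits, remember that imaging GFP-clathrin activates CRY2, so you lose your baseline. The cleanest setup is red clathrin light chain with an untagged or nonfluorescent phosphatase, imaged every two seconds for five minutes before and during activation.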